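Zero-mode waveguides are tiny metal wells used to watch single molecules bind. When a labelled protein docks on an anchored partner, energy passes between their dyes and the protein's dye brightens. Unfortunately, protein stuck to the well also glows, creating false events.

RNA biologists use nitrocellulose sheets to catch RNA crosslinked to protein while letting loose RNA through. Some products, for unknown reasons, keep loose RNA as well. In both methods, whatever the support retains gets credited to a specific partner.

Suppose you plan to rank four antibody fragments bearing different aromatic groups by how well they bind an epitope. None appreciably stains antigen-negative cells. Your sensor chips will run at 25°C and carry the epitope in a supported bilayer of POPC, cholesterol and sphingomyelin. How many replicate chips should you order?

The bilayer is another support trusted to stay empty, and protein held there by weak contacts would register like protein on the well. Replication might only make you more confident in the stickiest fragment.

On chips this is a suspicion. On giant vesicles, aromatic-conjugated fragments can bind without epitope, helped by cholesterol, despite sparing antigen-negative cells, whose sugar coat probably protects them. About 3 mol% of the polymer-bearing lipid DSPE-PEG2000 restores specificity there.

So spend your first chips on epitope-free bilayers containing 0 to 5 mol%. Look for the lowest level that brings the stickiest conjugate down to the unmodified fragment's background, and confirm that the epitope still gives signal. Then set the replicate number from the scatter on that surface.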